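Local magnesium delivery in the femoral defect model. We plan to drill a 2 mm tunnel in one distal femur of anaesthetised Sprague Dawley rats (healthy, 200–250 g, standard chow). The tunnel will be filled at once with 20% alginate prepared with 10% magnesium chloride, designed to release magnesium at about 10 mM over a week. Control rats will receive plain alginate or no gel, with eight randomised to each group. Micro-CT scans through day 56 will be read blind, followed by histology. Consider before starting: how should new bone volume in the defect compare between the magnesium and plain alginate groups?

It helps to start with how much magnesium you are implanting. A 2 mm tunnel roughly 5 mm long holds about 16 μl, so 10% magnesium chloride supplies roughly 0.4 mg of magnesium, or half that if you use the hexahydrate. Escaping magnesium could in principle act throughout the body, but that would require a sustained rise in blood levels. Your rats eat roughly 30 to 40 mg daily, while the implant adds about 0.06 mg daily over a week. Healthy kidneys will clear that easily, so a systemic explanation is implausible.

The salt also changes the gel and its surroundings. At roughly 0.5 to 1 M, the starting mixture is hypertonic, and magnesium crosslinks alginate much more weakly than calcium does. An early burst could irritate the tunnel wall, and prolonged high magnesium can inhibit mineralisation. To reverse the outcome, though, that exposure would have to cause substantial injury or persist through the weeks of bone formation. This small depot sits in bleeding, well-perfused cancellous bone, where the peak should dissipate quickly. Around 10 mM during the first week is compatible with a pro-repair macrophage response and osteogenic stimulation, and it ends before most mineral is laid down.

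The alginate itself occupies space, degrades slowly and takes up tissue calcium, so it may impede ingrowth or leave mineralised remnants. Both gel groups share this, although they may clear it at somewhat different rates. Your no-gel group will show how much the carrier obstructs healing, and histology will distinguish remnants from bone.

I would expect greater new bone volume with magnesium alginate than with plain alginate. The difference should emerge over roughly two to four weeks and probably remain at day 56, although spontaneous healing in the controls may narrow it. You can reasonably attribute that advantage to local magnesium delivery.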